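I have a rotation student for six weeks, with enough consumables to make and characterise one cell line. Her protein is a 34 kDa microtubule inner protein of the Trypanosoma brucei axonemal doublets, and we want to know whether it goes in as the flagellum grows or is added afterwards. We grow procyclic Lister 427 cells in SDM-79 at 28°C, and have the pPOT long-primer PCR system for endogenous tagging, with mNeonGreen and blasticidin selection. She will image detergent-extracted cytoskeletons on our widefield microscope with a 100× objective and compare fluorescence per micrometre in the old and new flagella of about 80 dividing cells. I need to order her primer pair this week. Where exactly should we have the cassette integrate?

The choice is between the two ends of the gene, and my first thought is whether the tag will fit. mNeonGreen is about 27 kDa, nearly the size of your protein, and the doublet lumen is crowded. But nothing you've said identifies a buried terminus, so that favours neither end. An N-terminal targeting peptide would settle it, but an axonemal protein is unlikely to have a cleaved one. Extraction shouldn't matter either, since it leaves the doublets intact and fluorescence needs no antibody access.

What about expression? Standard C-terminal pPOT tagging replaces the gene's 3′ UTR, whereas N-terminal tagging replaces the 5′ UTR. Trypanosomes transcribe polycistronically and regulate transcripts largely through their 3′ UTRs, and many flagellar transcripts peak as the new flagellum is built. That bears directly on her measurement. With a foreign 3′ UTR, the tagged protein might be made at the wrong time or level while competing with normally regulated protein from the other allele. It could then be underrepresented during growth and fill vacancies later, making the new flagellum dimmer and mimicking late addition. Localisation would look fine, and she would have no second line to expose the problem.

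Fluorophore maturation could also dim the new flagellum, but mNeonGreen typically matures in minutes to tens of minutes against hours of flagellar growth. Any effect should be mostly near the tip, whichever end you tag.

I would therefore tag the N terminus, integrating at the endogenous start codon so that the blasticidin cassette lies upstream, mNeonGreen and its linker run in frame into the coding sequence, and the native 3′ UTR stays intact. For homology, use the 80 bases immediately before the ATG and the reverse complement of the first 80 coding bases. I'm fairly confident this is the better single attempt, though tolerance of the tag is untested. Before ordering, check the annotated ATG against the mapped splice acceptor sites in TriTrypDB.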